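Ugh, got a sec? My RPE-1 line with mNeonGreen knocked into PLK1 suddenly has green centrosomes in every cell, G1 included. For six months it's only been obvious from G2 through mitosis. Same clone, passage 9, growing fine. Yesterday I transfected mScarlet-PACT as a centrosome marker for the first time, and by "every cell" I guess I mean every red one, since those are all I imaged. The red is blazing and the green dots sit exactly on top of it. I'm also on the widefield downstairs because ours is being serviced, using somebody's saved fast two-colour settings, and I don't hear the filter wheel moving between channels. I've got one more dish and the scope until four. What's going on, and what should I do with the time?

It's almost certainly mScarlet bleeding through. A silent wheel suggests a multiband filter, so blue light weakly excites your blazing PACT and its red emission gets recorded as green. Less likely, excess PACT is recruiting PLK1.

1. Image untransfected cells in your remaining dish with the same settings. They should show the old pattern, clearing the clone.
2. Reimage bright red G1 cells through a single-band GFP emission filter, around 525/50. If the dots vanish, it's bleed-through. If they persist only in transfected cells, suspect PACT.
3. Spend the remaining time collecting sequential images with single-band filters, choosing dim red cells.

If there's no suitable filter, fix the dish in 4% formaldehyde for ten minutes and image elsewhere. Next time, use five- to tenfold less plasmid and include PACT-transfected parental cells to measure crosstalk.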